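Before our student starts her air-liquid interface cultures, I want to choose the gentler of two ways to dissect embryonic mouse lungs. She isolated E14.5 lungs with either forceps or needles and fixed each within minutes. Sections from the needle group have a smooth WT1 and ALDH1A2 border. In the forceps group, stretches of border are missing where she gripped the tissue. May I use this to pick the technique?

You may. An unreliable WT1 or ALDH1A2 border is a concern after about a week of explant culture, but these lungs were fixed within minutes, so the markers should outline their mesothelium normally. Gaps at the grip sites can reasonably be read as handling damage.

Blind the slides, sample comparable levels and exclude obvious sectioning tears. For each lung, divide the length of interrupted border by the perimeter examined, then compare the groups. If the needle group consistently has less interruption, have her use needles.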